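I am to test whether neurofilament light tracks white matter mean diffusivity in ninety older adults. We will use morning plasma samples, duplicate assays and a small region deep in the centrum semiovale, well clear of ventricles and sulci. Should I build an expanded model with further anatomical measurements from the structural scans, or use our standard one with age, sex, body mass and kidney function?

Protein against diffusivity in ageing brains makes me pause, because readings that also respond to a bystander trait can single out the wrong people. Spike-train information scores similarly rank unconnected neurons highly when one's firing merely forecasts the other's silence. With cerebrospinal fluid proteins, large ventricles may dilute the marker and inflate nearby diffusivity, so I would refit each protein with ventricular volume corrected for head size.

That explanation needs the marker to be sampled from the enlarged fluid space. Mine comes from blood, where ventricular dilution doesn't directly apply, and my region doesn't border that fluid either. Extra anatomical terms could simply absorb real degeneration. I will use the standard model and report the plasma coefficient with its confidence interval.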